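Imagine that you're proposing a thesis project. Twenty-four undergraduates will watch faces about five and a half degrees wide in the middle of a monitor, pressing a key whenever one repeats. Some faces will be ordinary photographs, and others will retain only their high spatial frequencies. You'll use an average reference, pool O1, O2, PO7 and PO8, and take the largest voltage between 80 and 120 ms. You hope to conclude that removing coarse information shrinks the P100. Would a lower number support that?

It wouldn't, and the reason is the sign of what you're pooling. With small faces at fixation, the high-pass response in adults can point downward at O1, O2 and Oz while pointing upward at PO7 and PO8. Average those sites and they cancel. You could get your lower number even if the lateral P100 hadn't shrunk at all. And looking at both conditions collapsed together may give you no warning, because the ordinary photographs can cover up the dip.

So draw each condition separately at those five electrodes, right through the N170. Plan to score both at PO7 and PO8 alone, and make sure that both really peak positively there. If one doesn't, its maximum isn't a P100.

Now, what about your prediction? Different labs get different answers here. The high-pass peak may be larger or smaller, earlier or later, so look at your own data. Your narrow window could miss it. Start from 60 to 140 ms, stretch that for both conditions if a peak reaches the edge, and test your claim on the positive lateral peaks.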